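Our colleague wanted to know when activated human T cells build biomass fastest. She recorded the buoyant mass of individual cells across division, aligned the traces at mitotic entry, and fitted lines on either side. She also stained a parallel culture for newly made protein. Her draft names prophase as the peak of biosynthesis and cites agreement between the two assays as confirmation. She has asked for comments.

The agreement is less reassuring than it looks. Translation can rise in prophase while the extra mass gain comes from something else, namely solutes taken in as the cell swells. A few tenths of a percent of cell mass can noticeably tilt such a short fit.

Before keeping the claim, she should repeat both assays with vehicle and with EIPA to block swelling. She can start at 10 µM, applied one to four hours ahead of mitosis and left on. Volume or density must show that the block works, and G2 growth must be preserved. She should then compare mitotic-to-G2 ratios of mass-normalised slopes between treatments.

An excess that persists would support her interpretation. One that vanishes while protein labelling stays the same should be described as swelling-associated, with the translation result given on its own. Should EIPA also reduce labelling, the test is inconclusive. The effect has been examined in very few cells, and EIPA has other actions, so T cells need this direct check before either reading is adopted.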